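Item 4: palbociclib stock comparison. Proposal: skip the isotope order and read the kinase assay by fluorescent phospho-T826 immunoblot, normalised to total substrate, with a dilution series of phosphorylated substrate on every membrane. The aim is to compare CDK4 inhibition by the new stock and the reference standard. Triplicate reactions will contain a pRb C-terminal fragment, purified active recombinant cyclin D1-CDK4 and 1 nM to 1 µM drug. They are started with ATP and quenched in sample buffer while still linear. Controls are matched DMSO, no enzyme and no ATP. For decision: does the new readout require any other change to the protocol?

An isotope assay counts phosphate added across the substrate, whereas this blot reports a single residue. Is T826 a suitable one? It lies in the C-terminal region of pRb and is phosphorylated by cyclin D1-CDK4. Palbociclib acts at the kinase's ATP site, so phosphorylation of that residue should fall as the enzyme is inhibited. Any difference between single-site and total incorporation would apply to both drug preparations.

In cells, other kinases, phosphatases and CDK4 binding partners could complicate the relationship between drug and signal. This reaction uses purified active enzyme and a defined substrate, which removes those concerns. The no-enzyme and no-ATP controls will reveal antibody binding to unphosphorylated fragment, and matched DMSO accounts for the solvent.

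The main risk introduced by blotting is a signal that is not proportional to product. Fluorescent detection offers a useful linear range, and the phosphorylated dilution series on every membrane shows where that range lies and allows comparison between membranes. Normalising to total substrate corrects for loading and transfer. The reactions themselves are quenched while still linear, so the measured product reflects rate, and the sample buffer leaves them ready for electrophoresis.

Does the dose range still fit? Palbociclib typically inhibits this enzyme at around ten nanomolar, with the apparent value rising at higher ATP concentrations, so 1 nM to 1 µM should span the informative part of the curve. ATP and enzyme concentrations influence the absolute IC50, but the new stock and the reference face the same conditions, and their relative potency is what matters. Omitting the radioactive tracer does not require either concentration to change. Triplicates will show the scatter and hence how small a difference can be resolved.

The proposal already contains what a quantitative immunoblot needs for this comparison. No further protocol change is required, so skip the isotope order and run the assay as described.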